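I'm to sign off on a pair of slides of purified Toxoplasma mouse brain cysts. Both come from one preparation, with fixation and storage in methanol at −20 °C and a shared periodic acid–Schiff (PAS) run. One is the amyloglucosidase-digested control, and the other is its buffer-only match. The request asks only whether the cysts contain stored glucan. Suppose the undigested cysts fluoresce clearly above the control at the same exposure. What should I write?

The methanol is what catches my eye. I know that purified mouse brain cysts of one type II line give weaker PAS fluorescence when fixed and stored that way than with paraformaldehyde and cold buffer, even though their overall trend through infection holds up. That matters when brightness is used as an amount, especially if someone pools slides preserved differently. Were I starting a quantitative series, I would use 4% paraformaldehyde for 30 minutes and phosphate-buffered saline at 4 °C throughout.

But I am only being asked whether glucan is there. Could weaker staining mislead me about that? It might hide a faint positive, yet it cannot create a signal that a glucan-digesting enzyme removes. My two slides share their preservation, staining and exposure, so a clear excess over the digested control answers the question. Brighter slides would tell me the same thing, and I have no reason to ask for new cysts.

Given that reading, I'll sign off on the existing pair and write that the cysts contain stored glucan, shown by amyloglucosidase-sensitive PAS staining.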